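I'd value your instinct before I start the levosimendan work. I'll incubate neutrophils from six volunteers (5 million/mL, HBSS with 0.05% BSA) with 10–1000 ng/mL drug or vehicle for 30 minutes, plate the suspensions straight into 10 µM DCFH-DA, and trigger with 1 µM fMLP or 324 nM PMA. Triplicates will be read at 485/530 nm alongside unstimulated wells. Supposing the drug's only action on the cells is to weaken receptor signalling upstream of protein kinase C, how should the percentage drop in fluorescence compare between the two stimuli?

I start with where the triggers enter the pathway. fMLP needs its receptor and the signalling that follows, whereas PMA activates protein kinase C directly and bypasses the proposed drug target.

Because there is no wash, levosimendan stays with the probe, so could it scavenge oxidants? The range is about 0.04–3.6 µM. Stimulated neutrophils at this density can generate roughly tens of micromolar oxidant, so the drug would need to compete exceptionally well with the probe and cellular sinks to matter. A small effect at the top dose is conceivable, but is unlikely to erase the contrast. The compound is yellow, but at these concentrations it should absorb negligibly at 485/530 nm.

What about the other ingredients? Albumin, at about 7.5 µM, will bind some drug and mop up some oxidant, but it is present with both stimuli and mainly shifts apparent potency. The vehicle is matched, and the unstimulated wells account for probe autoxidation and activation by plastic.

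I expect a clearly larger, dose-dependent percentage drop with fMLP, and little or none with PMA. Calculate each after subtracting unstimulated fluorescence, while the signal is still unsaturated, since background would otherwise dilute the percentage change in the weaker fMLP response.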